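Read hastily, X-ray scattering from peptide aggregates in excess lanthanide salt suggests that each peptide binds a remarkable number of ions. But the signal counts all the metal, probably including accumulated salt that a matched blank doesn't remove. My note from this reading is that a model with only one explanation for a signal assigns every other contribution to it.

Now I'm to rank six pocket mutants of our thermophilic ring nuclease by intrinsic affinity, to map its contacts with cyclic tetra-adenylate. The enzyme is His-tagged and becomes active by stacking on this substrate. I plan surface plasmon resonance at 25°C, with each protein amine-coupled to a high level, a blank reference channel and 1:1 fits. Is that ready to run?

My model also allows only one explanation: ligand disappears by dissociating. Close neighbours can probably stack and cleave it, and the departing products would be my accumulated salt, invisible to the blank. KD would come out too high, and a mutant that merely cuts slowly could seem to bind better.

So it isn't ready. A dense surface can weaken apparent binding about fiftyfold, with no evident gain from stacking, though that figure rests on one protein. I'll couple wild type at twofold dilutions from 1 µM to about 30 nM and find the native KD's low-density plateau. A non-cleavable analogue, checked for stability by HPLC, should match it at every density. Then I'll rank the mutants with that analogue.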